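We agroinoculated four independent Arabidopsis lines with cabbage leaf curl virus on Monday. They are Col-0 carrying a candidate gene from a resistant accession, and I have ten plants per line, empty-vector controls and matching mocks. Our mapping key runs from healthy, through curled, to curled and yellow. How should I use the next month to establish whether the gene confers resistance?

Split that key into separate curling and yellowing scores, and never recombine them. One gene can lower virus tenfold or more while plants still curl, and your key would call those plants diseased however green they stayed. They need not match the donor, especially if resistant homozygotes fell short during mapping.

Around days 10, 14 and 28, grade each symptom blind against matching mocks as 1 (absent), 2 (faint), 3 (clear on two or more leaves), 4 (widespread) or 5 (severe throughout). Test each against empty-vector plants by Mann–Whitney, correcting for multiple comparisons.

Quantify viral DNA in young leaves by qPCR and divide control load by line load. Check which symptom follows the reduction, because the split is documented in only one system.

Claim resistance if independent lines show less virus and at least one reduced symptom, then do so again with that symptom specified beforehand. Report anything persistent as incomplete protection. Confirm by bombardment to exclude obstructed bacterial delivery, and check isoform and protein before believing a negative.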